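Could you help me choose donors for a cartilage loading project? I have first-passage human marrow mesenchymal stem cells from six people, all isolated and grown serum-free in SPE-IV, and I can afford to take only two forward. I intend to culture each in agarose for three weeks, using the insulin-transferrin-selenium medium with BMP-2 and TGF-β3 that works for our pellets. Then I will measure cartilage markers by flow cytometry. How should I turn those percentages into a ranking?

A marker percentage among live cells describes only the survivors, and in agarose these cells can die in a medium that suits their pellets. Your ranking could therefore reflect which cells endured the culture more than which donors differentiate well.

Secure survival first by adding 5% SPE-IV to every donor's induction medium, from casting through day 21. Differentiation still proceeds at that dose. Feed daily for three days, then at intervals of two to four days.

Cast spare gels for each donor, with and without the addition, and stain them intact for live and dead cells near day 10. The supporting evidence comes from a single laboratory, and healthy pellets or chondrocyte gels cannot confirm it for you.

On day 21, release the cells with agarase and rank donors by the percentage of live cells containing procollagen IIB, averaged across replicate gels. Keep integrin α10 secondary, since it misses many converted cells. Expect up to roughly half the released cells to be dead, possibly from handling. Choose the two highest-ranking donors whose intact gels also show good survival.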